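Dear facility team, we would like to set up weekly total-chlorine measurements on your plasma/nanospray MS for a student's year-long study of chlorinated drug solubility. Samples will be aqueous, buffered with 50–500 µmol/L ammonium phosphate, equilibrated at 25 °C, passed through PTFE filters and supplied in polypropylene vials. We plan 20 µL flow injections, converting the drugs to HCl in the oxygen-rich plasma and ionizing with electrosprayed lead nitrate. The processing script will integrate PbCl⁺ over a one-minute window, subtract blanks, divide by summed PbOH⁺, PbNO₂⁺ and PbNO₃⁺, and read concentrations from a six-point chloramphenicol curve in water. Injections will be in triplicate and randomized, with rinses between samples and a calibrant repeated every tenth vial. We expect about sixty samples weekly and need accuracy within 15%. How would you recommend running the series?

Your calibrants and samples differ in one important respect, which is the buffer. Chloramphenicol itself should be a reasonable standard, provided the plasma converts all the drugs fully to HCl. Fluorine from PTFE will not register as chlorine, and background chloride can be subtracted with filtered buffer blanks. Adsorption to filters or vials depends on the drug, and nothing stated makes it the leading concern.

Phosphate deserves a closer look. Each injection delivers 1 to 10 nmol, which the plasma will probably convert to phosphoric acid and related species. For comparison, a drug at 10 µmol/L with two chlorines gives 0.4 nmol of HCl. A nanospray current of roughly 100 nA supplies only about 0.06 nmol of charge during your one-minute window. Transport losses make this comparison crude, but the reagent ions are clearly a limited resource, and phosphate binds lead strongly. It could therefore consume those ions, or react with PbCl⁺ itself, just as your analyte arrives.

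Dividing by the summed reagent ions should correct spray fluctuations and perhaps mild depletion. It need not correct heavy depletion, because the numerator and denominator may fall by different amounts, biasing the ratio in either direction. With a tenfold range of buffer concentrations, that bias would vary between samples and could resemble a real solubility effect. Meanwhile, your water calibrants could pass every check. Phosphate may also linger on interface surfaces, since about 180 weekly injections deliver roughly 0.2 to 2 µmol, although the repeated calibrant should reveal that drift.

I think phosphate is a substantial risk to your 15% target, though its actual effect needs measuring. I would make two changes. First, put a short reversed-phase trap ahead of the plasma, wash the buffer to waste, and elute samples and standards identically with a chlorine-free solvent the plasma tolerates. Second, before starting the series, confirm recovery of known amounts of each drug in 0, 50 and 500 µmol/L phosphate across a full-length run.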